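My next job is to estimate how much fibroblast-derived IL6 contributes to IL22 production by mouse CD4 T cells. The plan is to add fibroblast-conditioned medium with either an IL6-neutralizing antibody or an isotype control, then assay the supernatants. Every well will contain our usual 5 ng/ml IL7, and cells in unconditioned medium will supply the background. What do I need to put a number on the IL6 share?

I need to know whether that number depends on our IL7. In EL4 T cells, IL7 induces no IL22 alone but increases what IL6 induces. If my cells do likewise, the antibody will remove both IL6's own effect and the extra that requires IL7, and I would credit it all to the fibroblasts' IL6. The background wells would give no warning. I can't assume that primary CD4 cells follow EL4, so I'll test them first.

I'll wash the cells and give them vehicle, 5 ng/ml IL7, 10 ng/ml IL6 or both cytokines. A positive control for IL22 induction goes in with and without IL7, to show whether the cells can respond in each medium.

At 24 and 48 hours I'll count viable cells and measure IL22 by calibrated ELISA. A nonlinear reporter could make simple addition look like synergy. I'll divide the IL22 in each well by its viable count, because I don't want to mistake more cells for more secretion by each cell.

Then comes the comparison that matters most. IL6 minus vehicle gives the effect without IL7, and both cytokines minus IL7 alone gives the effect with it.

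If those differ, my first attempt in the fibroblast experiment will be to wash out IL7 and return it to one arm, with antibody and isotype wells in each. I don't know how completely washing will undo the exposure or how many cells it will cost, so I'll keep counting.

If the cells stay healthy and the effects match, I'll keep this IL7 dose and subtract background per viable cell. If the effect is larger with IL7, I'll give separate estimates with and without added IL7. If the cells fare badly without it, I'll leave it in and report the fibroblast IL6 contribution as conditional on IL7.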